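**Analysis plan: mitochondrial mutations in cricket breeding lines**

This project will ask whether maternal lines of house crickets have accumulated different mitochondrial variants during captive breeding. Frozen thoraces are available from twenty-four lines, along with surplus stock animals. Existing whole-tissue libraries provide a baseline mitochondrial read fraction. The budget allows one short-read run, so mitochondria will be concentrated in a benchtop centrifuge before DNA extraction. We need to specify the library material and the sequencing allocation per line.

**Rationale.** We will not assume that the first pellet after a 1,000 × g clearing spin is mitochondrial. In moth thorax, enough nuclear DNA passes that step to leave a 6,000 × g pellet unenriched. Going directly to high speed would probably carry the same DNA into the libraries, although that has not been directly tested. We will therefore remove nuclear material at an intermediate force and recover mitochondria from what stays suspended. Forces suited to moths are only provisional for crickets.

**Preparation.** Three thoraces from a single line will be Dounce-homogenized in 1 mL of ice-cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl at pH 7.8. An aliquot will be withheld. The rest will be spun at 1,000 × g, at the intermediate force and at 13,000 × g, each for 10 minutes at 4 °C. The supernatant goes forward after each of the first two spins. Only the last pellet supplies library DNA.

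**Calibration.** Before any study line is used, cleared homogenate from surplus animals will be divided among intermediate forces of 2,000, 4,000, 6,000 and 8,000 × g, each followed by the final spin. DNA from both pellets and the withheld aliquot will be assayed by qPCR at one mitochondrial locus and one single-copy nuclear locus.

**Decision rule.** We define ΔCt as Ct(nuclear) − Ct(mitochondrial), and enrichment as E = 2^(ΔCt of fraction − ΔCt of homogenate). Among settings that yield enough DNA for a library, we will take the one with the greatest E in the final pellet. A value near 1 means that fractionation has gained nothing.

**Allocation.** With baseline read fraction p, the projected mitochondrial share is Ep/(1 − p + Ep). This projection may be optimistic, and we will budget for a majority of non-mitochondrial reads. Pilot sequencing will supply the share used to set the final depth for each line.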